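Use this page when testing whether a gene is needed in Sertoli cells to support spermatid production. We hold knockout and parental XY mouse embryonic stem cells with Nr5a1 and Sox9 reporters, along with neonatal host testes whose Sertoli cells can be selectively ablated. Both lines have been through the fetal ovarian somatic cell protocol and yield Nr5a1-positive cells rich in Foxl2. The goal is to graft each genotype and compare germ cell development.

The unmodified protocol makes ovarian-type cells even from XY lines, so both grafts could fail for reasons unrelated to your gene.

1. Keep the early induction, including CHIR99021, because it drives Nr5a1 expression. Preferably use 10% KnockOut Serum Replacement.
2. On day 4, give both lines **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**. WNT inhibition is enough to redirect them. Leave BMP4 in despite its pro-ovarian role in embryos, since functional cells form with it and withdrawal is untested.
3. Around day 8, sort Nr5a1-high, Sox9-high, PDGFRα-negative cells, which excludes the interstitial fraction.
4. Confirm higher Amh and lower Foxl2 than in cultures without IWR1, so that you can distinguish failed differentiation from failed germ cell support.
5. Inject the cells into host tubules, ablate the host Sertoli cells, and culture for five to seven weeks, so that support depends on the donor.
6. Score spermatids only in donor-lined tubules, because engraftment varies. Do not expect mature sperm.
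7. Establish that the parental line works before interpreting the knockout, because evidence of function across lines is thin.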